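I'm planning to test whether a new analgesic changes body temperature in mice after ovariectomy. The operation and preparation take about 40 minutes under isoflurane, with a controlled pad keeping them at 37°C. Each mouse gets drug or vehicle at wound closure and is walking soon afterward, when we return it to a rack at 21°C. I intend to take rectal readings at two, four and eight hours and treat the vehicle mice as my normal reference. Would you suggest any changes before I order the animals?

Your reference mice will probably be cold before you first measure them. Isoflurane increases heat loss and reduces heat production, and walking does not mean those functions have recovered. Rats in a room like yours can fall from 37°C to around 34.5°C about 45 minutes after waking, without any test drug. Mice lose heat more readily, so the rat figures are only a guide and you will need your own.

First, implant small loggers well ahead of surgery and set them to read every five minutes. Pilot a few vehicle mice, with a thermometer beside the cages.

Next, give every cage a warm side by resting half of it on a 37°C mat for about six hours. Keep recording until 24 hours, and leave the mat longer if temperatures slip after its removal.

Finally, extract each mouse's lowest temperature, time to that low, and time under a preset limit such as 36°C. Compare these between treatments and against preoperative values, because two matching groups can both be hypothermic.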